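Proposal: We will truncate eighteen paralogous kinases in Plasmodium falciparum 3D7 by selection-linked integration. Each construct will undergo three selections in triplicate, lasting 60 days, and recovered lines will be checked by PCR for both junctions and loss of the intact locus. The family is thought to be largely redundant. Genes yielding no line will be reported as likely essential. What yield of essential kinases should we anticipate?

Review: Many referees would fear that drug-resistant survivors still carry the intact gene, but your PCR covers that.

My concern is that a rare property will be inferred from an outcome that routine error also produces. A modest error rate, applied to the uninteresting majority, can supply most of the apparent discoveries. Yeast geneticists meet this when seeking stretches where a hybrid has lost one parent's DNA: among thousands of markers, short false stretches appear, probably through genotyping mistakes, and analysis of the spores exposes them.

Your majority is the dispensable kinases, and your error is a construct or locus that won't support integration. It will affect all nine dishes alike. About one dispensable gene in six fails this way, although the estimate is loose. If one kinase is essential, anticipate roughly four resistant genes, and hence a fourfold overcount.

Please replace "likely essential" with "Undetermined (no integrants recovered)", and budget for about four conditional lines, fewer if verified knockouts have been published. In each, remove the catalytic region with DiCre, confirm excision and, where detectable, protein loss, and measure growth beside mock-treated cultures for about four cycles. Count a kinase as essential only if proliferation stops, ideally in independent clones. Any left untested must stay undetermined.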